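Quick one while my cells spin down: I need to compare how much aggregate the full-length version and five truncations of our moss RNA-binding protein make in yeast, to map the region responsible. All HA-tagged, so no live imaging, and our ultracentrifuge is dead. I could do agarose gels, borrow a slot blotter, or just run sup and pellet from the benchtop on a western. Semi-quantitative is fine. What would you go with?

I'd go with the agarose gels (SDD-AGE), blotted for HA. All six constructs fit on one gel, and it separates SDS-resistant polymer from monomer, whereas an RNA-binding protein can pellet simply by sitting in RNA granules.

Clear lysates gently, around 2,000 g for two minutes, then give 30 to 50 µg ten minutes in 2% SDS at room temperature. Run on 1.5% agarose with 0.1% SDS, and score smear over total lane signal for three transformants each. Run a boiled aliquot of each construct alongside, since some polymers may enter only after heating. Count those as positive, but don't rank them against unheated lanes. Include a boiled western, since truncations often express differently and abundance drives aggregation.

Try full-length first. If neither aliquot gives a smear, the aggregates may be SDS-sensitive, so switch to benchtop sup and pellet after RNase A. The slot blotter is only worth borrowing if the series grows to dozens of samples.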